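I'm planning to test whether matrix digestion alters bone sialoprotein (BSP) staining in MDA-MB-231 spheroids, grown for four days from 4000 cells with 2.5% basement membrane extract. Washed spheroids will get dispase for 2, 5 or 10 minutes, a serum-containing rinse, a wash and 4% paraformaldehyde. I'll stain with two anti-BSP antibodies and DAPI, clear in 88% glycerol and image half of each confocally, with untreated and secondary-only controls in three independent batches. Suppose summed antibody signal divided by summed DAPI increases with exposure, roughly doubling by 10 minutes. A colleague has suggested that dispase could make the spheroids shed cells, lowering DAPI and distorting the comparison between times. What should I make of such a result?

Dividing summed antibody signal by summed DAPI gives approximately the staining per cell in the imaged volume. A shed cell takes its BSP away along with its nucleus, so both sums fall and the ratio changes little. For shedding alone to double it, you would have to lose about half the nuclei while keeping virtually all the BSP signal. That would mean obvious disintegration, with the lost cells almost unstained. Shedding starts at the surface, where antibody labelling is usually strongest, so your colleague's mechanism is very unlikely to explain the rise.

If the trend holds for both antibodies across the three batches, with low secondary-only signal, conclude that dispase increases BSP immunostaining per cell in a time-dependent way, reaching about twofold at 10 minutes. Plot each antibody against exposure time, using batches as the replicates. Describe it as increased staining, since the measurement reflects both how much BSP is present and how accessible it is. The DAPI totals already in your images will show your colleague how much material was retained.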